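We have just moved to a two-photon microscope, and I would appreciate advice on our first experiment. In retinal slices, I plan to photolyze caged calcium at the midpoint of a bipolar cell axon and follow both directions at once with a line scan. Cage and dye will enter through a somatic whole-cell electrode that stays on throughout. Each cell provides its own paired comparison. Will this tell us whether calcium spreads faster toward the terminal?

Pairing will not protect you, because only one direction leads toward the electrode. Whatever the optics, whole-cell loading can retard spread and manufacture asymmetry, probably because the pipette continually supplies unspent cage that binds calcium. Give up the defined concentrations, bath-load the AM esters of your cage and indicator, and uncage in cells that have never been patched. Fit distance against half-rise time on each side, comparing similar-sized responses within a loading batch. Support for the mechanism is indirect and comes from another cell type, so let the intact axons decide whether any preference for the terminal is real.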